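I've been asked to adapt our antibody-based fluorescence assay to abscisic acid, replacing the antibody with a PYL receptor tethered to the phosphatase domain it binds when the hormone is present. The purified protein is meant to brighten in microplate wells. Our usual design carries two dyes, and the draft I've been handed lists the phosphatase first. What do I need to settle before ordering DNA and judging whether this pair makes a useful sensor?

A rushed test of that draft could make me reject the pair when only the layout was poor. Two dyes can help our antibody sensors, but in purified rapamycin sensors joining FRB and FKBP12, a second dye in the linker reduces the fold change in buffer. Order counts there too. One N-terminal dye responds more with FRB leading, probably because FRB has more tryptophans to quench it. Even with ATTO520, that arrangement gives only about 1.5-fold brightening.

It isn't established that these preferences carry over to my proteins, or that counting tryptophans will pick the winner, so I need two constructs.

Each will have one N-terminal ATTO520, a short flexible spacer and no dye in the linker. My first candidate will lead with whichever domain has more tryptophans, and the second will reverse them. I'll put both on one plate at the same concentration and calculate fluorescence with saturating abscisic acid over fluorescence with solvent alone. The order with the greater fold change goes forward.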